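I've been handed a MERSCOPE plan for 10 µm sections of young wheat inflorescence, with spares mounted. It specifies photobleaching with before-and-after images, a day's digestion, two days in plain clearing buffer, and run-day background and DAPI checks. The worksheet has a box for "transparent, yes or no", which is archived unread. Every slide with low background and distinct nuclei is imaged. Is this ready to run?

Sections lifting off would be most people's concern, but the spares allow for that. What catches my eye is the yes-or-no box. A criterion shaped by typical specimens can wipe out an atypical class, and wheat can give good data without ever turning transparent, probably because its walls remain. If a "no" stopped a slide, I might lose them all.

But a criterion has to reject something to do that damage, and nobody acts on this box. Digestion ends by the clock, and loading depends on autofluorescence and nuclear staining, which are the right grounds for this tissue. A column of noes will cost me no slides. I'll run the plan as written.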